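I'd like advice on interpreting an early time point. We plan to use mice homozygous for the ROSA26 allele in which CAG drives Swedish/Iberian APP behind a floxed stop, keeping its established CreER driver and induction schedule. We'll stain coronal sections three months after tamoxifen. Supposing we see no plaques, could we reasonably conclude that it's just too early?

A blank result from an inducible system raises the question of whether it ever switched on. Output can vanish when an intermediate component, proven with one set of partners, is trusted with another. That happens with the Cre-to-tTA converter ztTA, which also carries CAG: with neuronal CreER and tetO-APP it yields no detectable cortical transgene, for unknown reasons, while ROSA-LNL-tTA doubles or triples APP.

Your mice, however, have no converter to fail. Excising the stop turns on APP directly, and the known performance of this allele applies. Homozygotes make three to four times endogenous APP and develop plaques after about nine months. Report three months as preceding deposition, and carry on as planned.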